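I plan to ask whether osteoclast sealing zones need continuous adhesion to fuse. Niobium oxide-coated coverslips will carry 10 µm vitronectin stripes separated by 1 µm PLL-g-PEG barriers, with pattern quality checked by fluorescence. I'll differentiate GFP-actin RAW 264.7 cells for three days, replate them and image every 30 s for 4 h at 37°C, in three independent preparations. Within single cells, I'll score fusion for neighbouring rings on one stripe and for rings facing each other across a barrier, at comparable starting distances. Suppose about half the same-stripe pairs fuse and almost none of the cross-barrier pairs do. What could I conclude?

Rings confined to stripes can elongate, so same-stripe pairs tend to meet at curved ends and cross-barrier pairs along flatter sides. Could shape explain the difference? Flat edges would have to be almost incapable of fusing, which is unlikely, since rings of widely varying size and curvature merge on uniform surfaces. The barrier has a much more direct effect: sealing zones are built from integrin-anchored podosomes, which cannot anchor on PEG. The paired rings also share a cell and start at comparable distances. I could therefore conclude that, on this surface, fusion needs continuous adhesive substrate between the rings, and that a 1 µm gap is enough to block it almost completely.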